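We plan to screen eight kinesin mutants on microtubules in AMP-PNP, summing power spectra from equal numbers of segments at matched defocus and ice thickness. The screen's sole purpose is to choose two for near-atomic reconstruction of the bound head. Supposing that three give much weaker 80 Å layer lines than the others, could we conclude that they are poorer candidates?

Uneven data quality is the usual objection, but you are matching ice, defocus and segment counts.

A subtler issue is that your signal needs two things at once, binding and regularity. Such tests mislead when someone wants only one property and a sample lacks the other. For instance, an RNA-cutting Cas13d enzyme can disturb many genes yet pass a ribosomal RNA damage test, possibly because it prefers other substrates. Your three mutants might similarly coat the microtubules completely while moving too much to give a strong line, and an estimate of coverage would then come out low.

Your purpose, however, requires both properties. Scarce heads reconstruct poorly, and so do mobile ones, so either explanation leads to the same choice.

You can therefore call those three poorer candidates for high resolution. Rank all eight by the layer line, and collect your full datasets on the best two.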